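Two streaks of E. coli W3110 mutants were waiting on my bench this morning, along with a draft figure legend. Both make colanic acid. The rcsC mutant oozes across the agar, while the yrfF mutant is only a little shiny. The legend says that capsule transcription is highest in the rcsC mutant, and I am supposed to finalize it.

I can keep the colony descriptions, but I must change the expression claim to "undetermined." Ooze may mostly mean that polymer is being let go. The shiny mutant could be transcribing much more and keeping its product attached. That idea has only narrow support, so I cannot declare it the winner either.

To settle this, I need log-phase and stationary broth cultures under the streaks' conditions. First I will give 1 ml of each 10 minutes at 3,300 × g. Haze above the pellet could be encapsulated cells, in which case I will isolate RNA from the entire suspension. Then RT-qPCR for *wza* and *rprA*, referenced to 16S rRNA and W3110, will supply the sentence for the legend.

To explain the photograph, I will assay fucose in polymer purified from boiled whole culture and from the clear top of an unboiled sample spun for 30 minutes at 15,000 × g. The second value over the first is the proportion shed. Deleting *wcaJ* should eliminate both slime and haze.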